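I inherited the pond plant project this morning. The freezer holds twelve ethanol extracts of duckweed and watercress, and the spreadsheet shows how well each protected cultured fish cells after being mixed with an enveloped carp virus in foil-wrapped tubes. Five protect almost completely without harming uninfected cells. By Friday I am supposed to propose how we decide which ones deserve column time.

Green extracts usually carry pheophorbide A, and traces can account for all their protection, even under foil. Raw rankings could therefore send me chasing degraded chlorophyll. I need its mass fraction in each sample, from calibrated HPLC at 650 nm, and a pure-pigment curve under our exact conditions. Multiplying dose by mass fraction tells me where to read expected protection. I will favor samples that beat that expectation by more than the combined error, diluting if the prediction saturates. Other labs report mixed results, so I must check that our virus responds at these levels.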